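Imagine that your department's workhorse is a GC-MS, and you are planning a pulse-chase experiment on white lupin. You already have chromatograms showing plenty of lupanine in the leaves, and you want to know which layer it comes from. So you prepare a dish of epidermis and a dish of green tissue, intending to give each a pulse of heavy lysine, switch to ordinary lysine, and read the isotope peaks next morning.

Now, what would an empty epidermal trace tell you? It would tell you very little. In narrow-leafed lupin, detached epidermis can be almost drained of alkaloids within hours, even though it is a major site of synthesis. No detector can recover what has left the sample. The evidence is slim and your species may differ, so measure ordinary lupanine in peels before and after a soak.

What you should do is send both pulse and chase up the petiole of a complete leaf. Take replicate leaves at several times through the day, including early ones, and only then pull off the epidermis and freeze the pieces.

Of course, you have now allowed transport, so you need three checks. First, ask which layer gets ahead in heavy lupanine, both per milligram and as a share of its total lupanine. Second, assay heavy lysine, derivatized for GC, because that layer may merely be better fed. Third, look for biosynthetic transcripts in freshly separated tissues, since a fast importer can pass for a producer. When all three agree, you have a good case.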